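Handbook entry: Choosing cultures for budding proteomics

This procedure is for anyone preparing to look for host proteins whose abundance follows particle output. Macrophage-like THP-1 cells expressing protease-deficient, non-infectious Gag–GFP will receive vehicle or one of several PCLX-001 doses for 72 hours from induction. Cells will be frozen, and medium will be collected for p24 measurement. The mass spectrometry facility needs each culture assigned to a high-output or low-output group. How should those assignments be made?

Assign the groups from pelleted Gag. In this line, 1 µM PCLX-001 roughly triples supernatant p24 even though particle release becomes undetectable. Grouping by whole-medium ELISA would put blocked cultures in the high-output group and could reverse the interpretation of the proteomics. The extra antigen is thought to be soluble Gag that never assembled.

1. Keep doses at or below 1 µM and record viability. The drug is toxic at 2 µM, which would confound the protein comparison. Normal staining does not exclude leakage, because lysed cells can be missed.
2. Collect equal volumes of medium from matched cultures, and save a little of each cell lysate. Blotting the lysate lets you distinguish reduced Gag expression from reduced release.
3. Clear the medium at 3,000 g for 10 minutes, so that cellular debris is not counted as output.
4. Prepare an additional treated sample containing 4 ml of vehicle supernatant. Its known source of particles tests recovery.
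5. Spin all samples through 20% sucrose at 35,000 rpm in an SW 55 Ti rotor for 1 hour at 4°C. The assignments depend on this ultracentrifuge step, because it removes the soluble antigen that ELISA would include.
6. Resuspend each pellet in 100 µl and blot 30 µl for Gag. Stay in the linear range, since saturated bands hide differences between cultures.
7. Confirm that the vehicle and spiked lanes contain Gag. If either is empty, fix recovery or detection and repeat, or a technical failure could be classed as low output.
8. Divide each pellet signal by the vehicle signal on the same blot and apply cutoffs chosen in advance. Put empty lanes in the low group as below detection, since the blot cannot establish zero.
9. Store any ELISA results under total extracellular antigen, so that nobody later mistakes them for budding. Send the facility the pellet-based assignments.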